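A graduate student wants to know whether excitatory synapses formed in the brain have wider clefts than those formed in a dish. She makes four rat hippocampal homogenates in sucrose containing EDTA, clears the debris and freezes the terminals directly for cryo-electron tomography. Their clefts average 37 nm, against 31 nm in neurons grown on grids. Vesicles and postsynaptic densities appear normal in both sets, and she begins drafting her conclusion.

**Question 1. Why is her conclusion premature?**

Her isolated sample probably contains two structures. Synaptoneurosomes have a sealed postsynaptic compartment and tend to keep nearly intact spacing, around 32 nm. Synaptosomes retain only an open piece of postsynaptic membrane, and their clefts can reach about 40 nm, some 30% above the intact figure. Vesicles and densities can look normal in either. With an open fraction f, the combined mean is about 32 + 8f nm, so a sample that is 60% open would give her 37 nm with almost no difference between brain and dish.

**Question 2. What should she do instead?**

She should anticipate wider, more scattered values in synaptosomes than in intact synapses. Above all, before remeasuring, she should track each postsynaptic membrane through the tomogram and label it sealed, open or uncertain.

Both classes should come from the same homogenates, which matches them for age, buffer and imaging. Spinning at 800 g for 10 minutes leaves both in the supernatant. She should report each class on its own, subtract the sealed mean from the open mean in each preparation, and see whether that difference repeats.

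Next she should compare the sealed class with her cultures. Landmarks must match, because using bilayer centers adds about 4–5 nm to the surface gap. If both isolated classes depart from the cultures, she should investigate buffers, tissue source and measurement settings.

**Question 3. Which data can she then trust?**

For native distances, she should use intact synapses or sealed terminals that agree with them. The thinner, less crowded synaptosomes remain valuable for receptor averaging and postsynaptic organization. Her own comparison should outweigh the expected numbers, since the evidence is narrow and the mechanism untested. Widening may not occur in purified terminals returned to physiological saline, and it cannot be assumed for inhibitory synapses.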